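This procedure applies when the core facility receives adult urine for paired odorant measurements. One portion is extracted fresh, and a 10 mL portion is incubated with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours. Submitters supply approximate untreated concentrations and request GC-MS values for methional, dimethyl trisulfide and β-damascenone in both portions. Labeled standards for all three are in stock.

1. Plan for increases of roughly 11-fold for methional, 16-fold for dimethyl trisulfide and 30-fold for damascenone. Lacking an obvious conjugation site does not keep an odorant from rising.
2. Mix separate standards for digests, using untreated concentration × urine volume × expected increase. Omitting the increase leaves samples above the curve.
3. Spike after incubation, because the factors assume that timing.
4. Calibrate analyte-to-standard ratios from 1:5 to 5:1, test several urines, and adjust toward 1:1. The factors are tentative, especially for damascenone, and donors vary widely.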